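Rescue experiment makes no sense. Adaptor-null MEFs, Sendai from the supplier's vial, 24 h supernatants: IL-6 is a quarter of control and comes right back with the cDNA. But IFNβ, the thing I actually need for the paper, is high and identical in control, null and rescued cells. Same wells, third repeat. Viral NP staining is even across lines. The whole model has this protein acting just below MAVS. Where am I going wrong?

I'd suspect the virus first. Your vial is presumably wild-type Sendai, which can induce normal IFNβ in MEFs lacking a partial contributor, even while IL-6 falls. Its interferon antagonists, C and V, may be responsible, though that's uncertain. The IL-6 rescue suggests that your cells and construct work.

I'd check these in order:

- The assay may be saturated. Rerun leftover supernatants at 1:10 and 1:100, since a difference could be hiding above the standard curve. Measure IFNα too.
- The virus may mask the defect. In all three lines, compare it with C- or V-deficient Sendai, Newcastle disease virus and transfected 5′-triphosphate dsRNA, which supplies no viral proteins.
- The cells may be saturated. Commercial Sendai, especially Cantell, is rich in defective genomes, and weakened signalling can catch up by 24 hours. Try your usual dose and 1:10 and 1:100 dilutions, then measure Ifnb1 mRNA at 4 and 8 hours and protein at 8 to 12. Add wells with IFNAR1 blocking antibody at about 10 µg/ml to remove feedback, and a MAVS knockout or knockdown to show what a severe defect looks like.
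- The adaptor may serve only some branches. IL-6 depends heavily on NF-κB, whereas IFNβ can tolerate its reduction. Blot for phospho-TBK1, phospho-IRF3, phospho-p65 and IκBα over 2 to 8 hours. IRF7 can falter while IRF3 looks normal, so also follow its targets, the non-α4 Ifna transcripts, from early on in unblocked wells.

A rescuable IFNβ defect with other stimuli, early sampling or low doses would support your model. If interferon, IRF3 and IRF7 stay normal across stimuli while NF-κB falls, the protein could still sit just below MAVS, but you should place it on the NF-κB arm.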